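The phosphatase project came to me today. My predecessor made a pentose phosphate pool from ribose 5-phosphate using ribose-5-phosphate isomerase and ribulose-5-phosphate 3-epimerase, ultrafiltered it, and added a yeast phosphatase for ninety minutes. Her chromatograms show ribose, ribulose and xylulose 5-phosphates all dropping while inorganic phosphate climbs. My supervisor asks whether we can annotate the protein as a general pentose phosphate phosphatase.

What would I see if it hydrolysed just one of them? Possibly these same chromatograms. Both preparative enzymes are reversible, and traces surviving the filter would keep topping up whichever compound was being removed. Phosphate is common to all three reactions, so it can't settle this.

The free sugars are more informative. I'll resolve ribose, ribulose and xylulose against standards, starting within the first minutes. A single sugar rising while three phosphates fall would point to indirect draining.

I also need a pool that demonstrably stays put. Simply watching an equilibrium proves nothing, so I'll dose one portion of filtrate with ribose 5-phosphate and another with xylulose 5-phosphate, covering both enzymes, and follow them for ninety minutes. Redistribution beyond a buffer blank means another cleanup, a recovery check and a retest.

Then I'll try each purified phosphate individually, watching for isomerisation by the phosphatase preparation itself and balancing loss against sugar released, with a no-phosphatase control. Until then, my annotation can only say that it accepts at least one component.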